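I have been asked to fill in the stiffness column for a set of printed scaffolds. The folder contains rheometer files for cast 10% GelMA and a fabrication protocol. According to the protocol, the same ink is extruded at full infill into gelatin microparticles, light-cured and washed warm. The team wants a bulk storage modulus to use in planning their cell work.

The ink was cured while surrounded by particles that later melted. Some probably ended up inside it, so I cannot assume these scaffolds are solid, however complete the toolpath was. Knocking the cast value down threefold for water and voids would miss most of the drop, which can exceed an order of magnitude.

I will enter cast G′ divided by 15–20 and mark it as approximate and possibly too high. That factor has a slim basis and may not suit our bath, so I need real prints to replace it.

I will request three independent batches with pressure logs, since tight agreement among castings says little about print variability. Each gets matching castings, and everything runs after washing at 37 °C, 1% strain and 0.1 rad/s between sandpaper-faced plates.

I also want wet mass over freeze-dried mass after a day in our medium at 37 °C, as phosphate-buffered saline could exaggerate swelling. A doubling would fit severe softening, though I will not calculate a modulus from it.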